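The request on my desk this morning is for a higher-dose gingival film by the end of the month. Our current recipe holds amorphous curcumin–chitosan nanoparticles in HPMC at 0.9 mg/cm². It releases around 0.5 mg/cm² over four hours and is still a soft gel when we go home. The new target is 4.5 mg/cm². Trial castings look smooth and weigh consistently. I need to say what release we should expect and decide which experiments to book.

Square-root scaling suggests about 1.1 mg/cm², and it would feel conservative to promise the present 0.5. But that is no floor. In such a durable gel, the particles may dissolve faster than drug can leave, until it precipitates inside. We could lose half our present delivery or more. Here is my order of work.

1. I'll assay the payload and test the target loading immediately, with the current film as control. Good entrapment and even weights won't tell me about release, and polymers can look alike at low loading.

2. I'll time complete disintegration in simulated saliva. Around nine hours would worry me, while six or so would be more encouraging, though there is no established cutoff.

3. I'll prepare for a few percent release. Concentration is measured payload × area × fraction released ÷ volume. If the payload is on target, 1 cm² releasing 3% into 100 mL gives 1.35 µg/mL. That calls for low standards and minimal dilution of the first samples.

4. I'll plot entire curves as percent and mg/cm², watching for an early plateau or less mass than the control. To exclude saturation of the bath, I'll compare the full dose, 45 µg/mL, with measured solubility.

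5. I'll assay the spent films and book X-ray diffraction to look for retained, crystallized drug.

6. If release collapses, I'll replace the matrix with one that disintegrates faster. This is the decision that matters most. Hydroxypropyl starch comes first, since it can release most of a high load steadily. Pregelatinized starch may level off near two-thirds.

7. I'll leave small adjustments until last. Propylene glycol in place of glycerol is unlikely to rescue anything. A little polyvinyl alcohol or alginate may help only at low loading and can reduce entrapment.

8. I'll recheck content uniformity and crystallinity after storage, both possible weaknesses of heavily loaded hydroxypropyl starch.

The evidence behind this is narrow, and precipitation is inferred. I'll add films at 2 and 3 mg/cm² to see where our own HPMC grade starts to fail, if it does.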